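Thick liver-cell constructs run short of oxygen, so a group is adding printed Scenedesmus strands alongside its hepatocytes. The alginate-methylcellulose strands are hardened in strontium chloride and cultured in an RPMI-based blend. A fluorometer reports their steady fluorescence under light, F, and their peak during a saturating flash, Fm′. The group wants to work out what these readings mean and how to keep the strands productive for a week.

Immerse the strands in nitrate-based TRIS-phosphate algal medium for five minutes immediately after hardening, before adding the blend.

The reasoning starts with the signal. A saturating flash briefly closes working photosystems, raising fluorescence, so (Fm′ − F)/Fm′ measures photosynthetic efficiency. Direct transfer from strontium into the blend can slowly kill the algae, erasing that rise over days. Lasting yield therefore depends on handling at transfer, where five minutes protects and a rinse barely helps.

The mechanism is unknown and hepatocyte tolerance is unestablished, so follow yield and liver-cell viability for a week, with and without immersion.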